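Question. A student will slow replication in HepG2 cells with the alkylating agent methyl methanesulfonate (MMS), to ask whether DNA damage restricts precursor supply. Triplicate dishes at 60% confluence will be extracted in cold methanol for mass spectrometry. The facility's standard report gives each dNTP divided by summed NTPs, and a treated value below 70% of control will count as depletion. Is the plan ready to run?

Model answer. The reference quantity is itself a product of the treated cells' metabolism. A ratio falls just as readily when its denominator grows as when its numerator shrinks, so a reference that responds to stress can create an apparent shortage.

Here the reference is the NTP pool, and MMS can raise the major NTPs two- to threefold per cell in human cancer lines. The ratios for dATP and dTTP could drop to a little over half of control with neither depleted. Both would meet the student's criterion. Yet slowing replication while ribonucleotide reductase keeps working should, if anything, leave dNTPs unused, and dCTP and dGTP can rise soon after MMS. Published results are mixed, so the student must verify the direction of each change.

The plan needs revising. Count intact cells in matched dishes, extract equal numbers, and request absolute amounts of all eight nucleotides. Cover several doses and times, including the gentlest that slows replication. Measure viability and DNA content too, since a shift into early S phase can alter average pools.

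Keep the standard ratio only if summed NTPs per intact cell are unchanged by MMS. If they move, judge depletion from dNTP amounts per intact cell, reading the four together.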